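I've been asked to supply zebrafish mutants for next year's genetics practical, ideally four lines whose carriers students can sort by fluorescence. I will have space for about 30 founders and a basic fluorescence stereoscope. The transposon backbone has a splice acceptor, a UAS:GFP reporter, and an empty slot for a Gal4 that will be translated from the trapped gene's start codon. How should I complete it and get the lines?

My instinct is to fill the slot with the mildest activator, since I want healthy fish. But I won't control how much gets made, and every molecule will carry part of another protein. Anything working under those constraints has little in reserve. Weaken it further and it may drop below the point where I can see it working at all.

The mild option here is Gal4-FF, and that is probably what happens to it in fusion traps. I couldn't have deduced the size of the penalty, but the limited evidence puts it at roughly threefold or worse. With 30 founders I might have nothing for the class, and I'd discover it only after months of rearing. Nor would I clearly have gained any health, since bright Gal4-VP16 trap lines show no overt phenotypes.

So Gal4-VP16 goes in the slot. I'll inject 25 pg of plasmid with and without 25 pg of transposase mRNA and look on day three, wanting darkness without transposase and fluorescent cells in nearly every embryo with it. If I try a milder version, it goes into siblings that same morning, is imaged at the same settings, and gets no tank space if it looks dimmer. I'll raise the brightest 20–30% of the VP16 embryos, and at about seven founders per line, four lines is a fair target.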